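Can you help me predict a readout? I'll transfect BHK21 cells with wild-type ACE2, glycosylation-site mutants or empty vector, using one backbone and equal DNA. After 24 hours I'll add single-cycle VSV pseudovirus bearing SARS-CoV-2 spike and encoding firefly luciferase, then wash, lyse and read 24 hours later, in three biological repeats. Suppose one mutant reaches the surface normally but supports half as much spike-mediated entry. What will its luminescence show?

The detail to notice is that luciferase is made after entry, by VSV transcription and host translation. The signal therefore reflects the cell's ability to produce the reporter as well as the number of particles entering. Could the mutant change that ability, or general uptake, enough to distort the result?

It would need to affect cell survival, endocytosis or protein synthesis substantially more than wild-type ACE2 does. Here, the cells, backbone, DNA amount and timing are shared, so the burdens of transfection and overexpression should be very similar. The most plausible route to a mutant-specific effect is misfolded protein accumulating and stressing the endoplasmic reticulum, and normal delivery to the surface argues against that. VSV also brings its own polymerase and transcribes in the cytoplasm, so the reporter does not compete with your plasmid for nuclear transcription machinery. There is little reason to expect any such effect to approach twofold.

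Because the virus is single-cycle, spread cannot amplify the difference. At a non-saturating inoculum, light output is approximately proportional to successful entry events. BHK21 cells support little spike-mediated entry without added ACE2, so the empty-vector wells should give a low baseline.

Expect the mutant to give about 50% of wild-type luminescence after subtracting that baseline, and to remain well above empty vector. Normalise to wild type within each repeat, since absolute counts will vary between experiments.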